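An inhibition assay should establish how much compound prevents bacterial growth. With certain flavonols from plants, staphylococci are checked at middling doses but grow again at higher ones, perhaps because the compound comes out of solution.

A fluorescence assay for binding to bacterial lipids can also turn back on itself. Detergent-like compounds brighten the signal at first, but larger amounts dim it, probably by enclosing the dye in clusters. Both responses peak before the dose does.

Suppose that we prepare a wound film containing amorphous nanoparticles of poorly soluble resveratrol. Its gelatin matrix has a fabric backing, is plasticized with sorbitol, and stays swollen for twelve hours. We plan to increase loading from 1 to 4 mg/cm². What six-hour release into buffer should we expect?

Whenever a material prone to separating from water is concentrated, extra input may reduce output. Here loading replaces dose, and released drug replaces inhibition or brightness. Precipitation in the gel could leave us with less delivery than before. This is unconfirmed for gelatin, but curcumin nanoparticles in persistent cellulose-based gel do release less mass at high loading, so assume no minimum.

1. Test 1, 2 and 4 mg/cm² in buffer sufficient to dissolve each payload.
2. Compare released mass per area, and assay spent films if it falls.
3. If release collapses, try a faster-disintegrating matrix first. That restores curcumin release, whereas changing plasticizer or adding polymers that help at low loading does not.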